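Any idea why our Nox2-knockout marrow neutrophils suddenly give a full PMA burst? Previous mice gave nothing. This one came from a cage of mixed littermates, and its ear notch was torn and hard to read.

Most likely this mouse wasn't a knockout. With mixed littermates and an unreadable notch, you probably picked up a wild type or a heterozygous female. Neutrophils lacking Nox2 have no other way to mount a full PMA burst.

I'd check in this order:

1. Regenotype the animal you actually used, from leftover marrow, cells or carcass, since the original biopsy won't reveal an identity mix-up. Run known wild-type, heterozygous and knockout DNA and a water control alongside it.

2. Check its sex and parents. Cybb is X-linked, so males are either wild type or null, while heterozygous females have a mixture of normal and inactive neutrophils and can look nearly normal in a bulk assay.

3. If you have fresh cells, run DHR flow cytometry. Load with about 1 to 5 µM DHR 123 for 5 minutes at 37 °C, add 100 nM PMA for 15 to 20 minutes, and gate on Ly6G. Wild type gives one bright peak, a heterozygote gives two populations, and a knockout stays close to unstimulated.

4. If the tissue really is knockout, suspect swapped tubes or wild-type cells carried over during preparation. Genotype the assayed suspension if any remains, and prepare the next knockout first with separate tools.

5. If the cells are knockout too, check the readout with unstimulated cells, cell-free PMA wells and 10 µM DPI. A real oxidase burst needs cells and PMA and is abolished by DPI. In a plate luminescence assay, also space the samples out, because bright wild-type wells can bleed into their neighbours.

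If no material is left, record this mouse as genotype unconfirmed, exclude it on that basis, and repeat with a verified knockout and a wild-type littermate. Re-mark and regenotype the cagemates now, particularly any intended for breeding, because another may be misassigned too. In future, freeze a tail tip at every harvest, and consider a DHR test on a little blood beforehand.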